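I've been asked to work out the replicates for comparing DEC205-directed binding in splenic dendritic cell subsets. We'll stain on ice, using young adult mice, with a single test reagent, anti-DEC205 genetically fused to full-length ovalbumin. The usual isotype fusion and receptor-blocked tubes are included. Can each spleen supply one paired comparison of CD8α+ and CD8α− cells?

I'd be crediting the antibody with everything that a two-part molecule does. That's risky whenever the second part makes or breaks contacts, and more mice would only repeat the bias. In RNA imaging, a dye on the guide's protein-binding end can wipe out labelling, probably by upsetting folding or recognition.

For my comparison to mislead, the cargo would need its own hold on cells. The chemically coupled minimal ovalbumin epitope has one, even on ice, so it stains receptor-negative cells and survives receptor blockade. Attached CpG oligonucleotide provides another.

But ours is the whole antigen, genetically fused, with no oligonucleotide. That is the very format that binds selectively in these cells, so the ordinary controls will do. I'll split each spleen among the planned tubes, stain below saturation, and compare background-subtracted medians within each animal, counting one mouse as one replicate.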